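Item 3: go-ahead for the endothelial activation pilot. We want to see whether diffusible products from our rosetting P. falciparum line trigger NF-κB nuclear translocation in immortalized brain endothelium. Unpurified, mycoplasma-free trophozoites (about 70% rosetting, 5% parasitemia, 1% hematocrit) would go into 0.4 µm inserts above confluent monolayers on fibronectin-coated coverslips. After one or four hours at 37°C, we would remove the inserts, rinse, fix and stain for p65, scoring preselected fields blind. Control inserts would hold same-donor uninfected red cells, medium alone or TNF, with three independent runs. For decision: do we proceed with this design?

A trophozoite pipetted into the insert settles toward the membrane with its rosette, warms back up and resumes digesting hemoglobin. An hour later it is still inside an intact red cell. At four hours it is older, perhaps an early schizont, but in a reasonably synchronous culture it has probably not ruptured. Then the insert is lifted out and discarded, with most of the parasite's potential stimuli still inside.

What has the endothelium received by then? Lactate, some exported protein and small vesicles can cross the pores, and these might activate it. But the large release of heme, histidine-rich protein 2, glycolipids and nucleic acids comes at egress. A positive with trophozoites would be informative, whereas a negative could simply mean that the exposure ended too early in the parasite's cycle. Since the question concerns diffusible products of the line in general, that is a substantial gap.

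I am less concerned that rosettes will seal the filter, since a thin, loose layer of cells at 1% hematocrit leaves fluid paths. Their inability to touch the endothelium is the purpose of the insert. Mycoplasma has been excluded, same-donor red cells account for background hemolysis and donor material, and the medium control experiences the same lifting and rinsing. TNF shows that a protein can cross and that these immortalized cells can move p65, while blind scoring of preselected fields protects the count.

Extending the incubation overnight would capture rupture, but would add glucose depletion and acidification, and a transient p65 response could pass unseen. It is cleaner to keep the short exposures and start some parasites later in their cycle.

I would proceed with one added arm of late schizonts from the same line, at matched parasitemia and hematocrit, smearing the insert contents at loading and removal. If schizonts have fallen and rings appeared, the p65 result can be read as a test of egress products at this dose. If they have not, repeat that arm with more mature parasites before calling it negative.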